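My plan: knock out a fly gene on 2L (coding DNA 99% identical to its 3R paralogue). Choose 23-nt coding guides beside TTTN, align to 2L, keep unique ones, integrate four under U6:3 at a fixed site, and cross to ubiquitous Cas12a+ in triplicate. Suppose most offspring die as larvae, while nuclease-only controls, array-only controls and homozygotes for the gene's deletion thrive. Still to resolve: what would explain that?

Let's put the controls on the board first. Neither nuclease nor array kills alone, so death requires guided cutting. The deletion homozygotes thrive, so losing the 2L gene is not enough. We need something else that the cutting does.

Could four guides be causing scattered off-target mutations? Cas12a needs its PAM and a close match over roughly 20 bases. There are about a trillion possible 20-base sequences, against roughly ten million TTTN sites in the fly genome. Even allowing a mismatch or two, efficient chance targets are uncommon, and one would have to disable an essential function in many cells of most larvae. That is unlikely.

Now we set the paralogue beside that. We checked uniqueness only against 2L, so the search never saw 3R. With differences spread evenly at 1%, the chance that a spacer and its three fixed PAM bases are identical there is 0.99 to the 26th power, or roughly 77%. We therefore expect about three of our four guides to match the paralogue perfectly, and the chance that none does is roughly 0.3%. Those sites should be cut about as fast as the intended ones.

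Cutting two chromosomes could also produce translocations and some cell death. However, local repair should be considerably more common, and larvae tolerate a good deal of cell loss, so this is more plausibly a contributor than the main cause.

The likeliest explanation is that we are knocking out both paralogues, which share an essential function. The deletion flies live because their 3R copy is intact. We should realign the guides to the whole genome and sequence the 3R locus from dying larvae with copy-specific primers. Then we can redesign around differences in the PAM or seed, or use the deletion for the single knockout. A 3R-only mutant, alone and combined with that deletion, will tell us whether the pair is redundant or the paralogue is essential by itself.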